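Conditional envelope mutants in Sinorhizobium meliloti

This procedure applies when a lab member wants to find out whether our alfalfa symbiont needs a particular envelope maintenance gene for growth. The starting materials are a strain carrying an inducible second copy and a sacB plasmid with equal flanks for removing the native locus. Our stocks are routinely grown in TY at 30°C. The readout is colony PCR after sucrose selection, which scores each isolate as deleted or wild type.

1. Run the entire construction in both TY and a defined medium of higher osmolarity that supports the parent. A medium can prevent recovery of a mutant that would later grow well in it. Caulobacter OpgH depletion strains behave this way, requiring M2G instead of dilute PYE for construction.
2. Keep the two tracks separate from DNA transfer through patching, with inducer in both. The vulnerable stage is unknown, and a different medium does not substitute for expression.
3. Give minimal plates three to five days initially, and longer if colonies are small, so that slow growers are included.
4. Genotype about 24 sucrose-resistant, marker-free isolates per track, using primers outside the flanks. The probability of no deletions among n independent isolates at frequency f is (1−f)^n. A blank result suggests less than about 12%, so review medium and complementation before extending the screen.
5. Confirm any inducer requirement by spot dilution, and record which track worked. The Caulobacter evidence is qualitative and its osmotic explanation unproven, so your paired plates must show whether it carries over.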